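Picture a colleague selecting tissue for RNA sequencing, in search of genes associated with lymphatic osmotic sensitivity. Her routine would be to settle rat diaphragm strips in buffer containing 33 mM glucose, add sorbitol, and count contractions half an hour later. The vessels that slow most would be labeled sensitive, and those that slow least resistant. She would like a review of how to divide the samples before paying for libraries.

The ranking needs repair before any cutoff is chosen. Sorbitol reduces contraction frequency in rat diaphragm lymphatics even without a rise in osmolarity. Her labels would therefore mix osmotic sensitivity with sorbitol sensitivity, and the gene list would inherit that ambiguity at any sequencing depth.

She should make the challenge with mannitol while leaving salts and glucose unchanged. Her starting glucose also deserves attention, as 23 mM is already enough to slow mouse popliteal vessels. She should compare rates against about 5 mM and choose a non-suppressive concentration for every bath.

The half-hour endpoint is too late for the revised assay. Judging from limited bench experience, diaphragm rates become unreliable after roughly 20 minutes in mannitol, equilibration included.

My recommendation is to record five baseline minutes at 308 mOsm, step once to 324 mOsm with mannitol, and finish inside that limit. She should rank vessels by their fractional slowing, corrected for time-matched controls, and sequence the top and bottom thirds of that ranking.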